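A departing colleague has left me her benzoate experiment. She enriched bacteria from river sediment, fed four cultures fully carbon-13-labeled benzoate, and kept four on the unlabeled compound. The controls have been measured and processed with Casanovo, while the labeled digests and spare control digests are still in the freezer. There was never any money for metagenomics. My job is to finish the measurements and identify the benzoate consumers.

The decision that counts is what enters the database, and I will start with pooled control predictions scoring above 0.99. Without filtering, wrong sequences could outnumber right ones roughly tenfold. What worries me are those differing from a real peptide by a few residues at unchanged mass. They can win its spectra and sail past the decoys. Striking them from the final table would still leave my consumer missing.

Next, the frozen samples are probably too heavily labeled to sequence directly. I'll mix each equally with unlabeled digest before injection to supply reference identifications, search with cleavage off at 1% FDR, and pass the results to MetaProSIP.

Is 0.99 right for this sediment culture? I can't assume so. I'll also build and search databases at 0.95 and 0.995, because merely trimming old hits would hide any rescued peptides. I'll choose by the number of labeled peptides found in at least two cultures that match credible reference organisms. Before naming any consumer, I want three replicated peptides supporting it.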